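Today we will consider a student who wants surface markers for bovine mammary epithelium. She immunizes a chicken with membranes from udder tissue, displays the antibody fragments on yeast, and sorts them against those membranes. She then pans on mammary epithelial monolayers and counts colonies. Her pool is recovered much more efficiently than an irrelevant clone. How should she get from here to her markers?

A monolayer offers yeast two things to hold: the cells and the extracellular matrix they deposit. Tissue membranes carry matrix even after fractionation, so her library may contain more clones against matrix than against cells. The irrelevant clone binds neither and cannot tell her which she has enriched.

You might suggest finishing with a collagen plate. But matrix also contains laminins, fibronectin, and proteoglycans, and by then rare cell binders may have been lost.

She should let the mammary cells make the subtraction surface. She grows extra cultures for about a week and removes the cells without enzymes. Restarting from her sorted pool, she begins every round with two cold hours on that matrix and gives the live cells only what stays unbound.

For each surface, she divides yeast recovered by yeast applied. Then she divides the cell value by the matrix value. Below one, matrix binding dominates. She wants well above one, while still beating her control. The benefit of subtraction has not been measured apart from positive selection, so she must test individual clones on both surfaces.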